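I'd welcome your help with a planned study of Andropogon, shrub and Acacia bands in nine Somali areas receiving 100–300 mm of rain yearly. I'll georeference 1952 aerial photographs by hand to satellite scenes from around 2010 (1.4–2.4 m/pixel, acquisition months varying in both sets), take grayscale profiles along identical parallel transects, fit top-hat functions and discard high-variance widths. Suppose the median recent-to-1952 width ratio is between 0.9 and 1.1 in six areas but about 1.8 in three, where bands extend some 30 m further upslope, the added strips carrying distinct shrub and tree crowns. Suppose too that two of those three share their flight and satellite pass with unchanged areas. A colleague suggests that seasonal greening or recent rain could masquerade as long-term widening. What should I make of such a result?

A top-hat fit measures the width of the dark, vegetated strip against bright soil, so it responds to where the edges lie more than to how dark the band is. Rain could move an apparent edge by wetting soil or raising a flush of grass on the upslope side, where runoff collects. For that to explain your result, though, the added strips would have to be ephemeral cover, and the widening should follow acquisition dates.

Neither fits. Shrubs and trees with crowns resolvable at about 2 m per pixel take years to grow, and one wet season cannot put them on previously bare ground. Two widened areas also share both flight and satellite pass with unchanged ones, so the same difference in season gave ratios near 1 elsewhere. A local shower could differ between those areas, but would not supply the crowns.

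I would read this as real, localised widening: bands in three areas have become about 80% wider, with woody vegetation establishing upslope, while widths in the other six have changed little. The images alone will not tell you the cause.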